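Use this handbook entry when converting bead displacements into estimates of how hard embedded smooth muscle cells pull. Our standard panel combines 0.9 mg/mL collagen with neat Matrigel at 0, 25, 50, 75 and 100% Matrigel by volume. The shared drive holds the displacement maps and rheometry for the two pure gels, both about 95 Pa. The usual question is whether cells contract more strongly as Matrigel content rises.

1. Obtain a separate modulus for each blend. Expect roughly 95 Pa at 25% Matrigel but less than either pure gel at 50–75%, because dilution and lost fibril connections outweigh reinforcement. Entering 95 Pa for a gel half that stiff doubles the force inferred by a linear model.

2. Measure at least three gels per blend from the experiment's lots, since evidence on the dip's position and depth is sparse. Allow 30 minutes at 37 °C on the rheometer, then record G′ at 1 Hz and 1% strain.

3. Compare readings with 95[(1−f)² + f²] Pa, where f is the Matrigel fraction. This unvalidated estimate covers dilution alone, so higher values hint at reinforcement and lower ones at interference.

4. Image fibrils by confocal reflection alongside equivalent buffer dilutions of collagen, because connectivity affects how far displacements travel.

5. Calculate forces using the measured moduli. Flag softened blends as confounded, because cells there encountered different ligands, stiffness and connectivity together.

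6. For follow-up work, hold final collagen constant with a concentrated stock. Repeat the rheometry, since those gels may stiffen.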